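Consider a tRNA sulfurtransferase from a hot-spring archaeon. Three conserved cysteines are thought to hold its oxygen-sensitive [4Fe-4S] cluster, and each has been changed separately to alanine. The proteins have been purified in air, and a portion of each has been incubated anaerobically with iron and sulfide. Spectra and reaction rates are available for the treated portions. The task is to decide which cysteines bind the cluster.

The usual approach rejects any cysteine whose variant stays brown and active, but reconstitution can refill a weakened site. A variant lacking a true ligand may show nearly normal absorbance and roughly two-thirds activity. Because this tolerance varies among enzymes, test for it. Divide each variant's A410/A280 by the wild type's, both directly after purification with matched air exposure and after reconstitution and desalting. Look for a deficit that treatment erases. Then make all three double variants and the triple. Progressive loss in folded proteins supports the assignment, and the triple is the candidate cluster-free control.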